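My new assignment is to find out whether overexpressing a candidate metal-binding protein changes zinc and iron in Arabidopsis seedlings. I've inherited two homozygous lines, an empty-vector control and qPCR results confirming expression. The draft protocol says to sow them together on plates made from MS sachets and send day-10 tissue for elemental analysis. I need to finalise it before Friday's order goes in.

I should prepare standard MS from its component salts, then grow all three lines with 0, 50 and 100 µM added citrate, each at pH 5.7. Sachets may already contain citrate, an extra chelator capable of cutting seedling iron and making genotypes diverge in zinc. Sowing together cannot correct for unequal responses.

I'll compare each line-to-control ratio across doses and test the genotype-by-citrate interaction, labelling any citrate-dependent difference conditional. Little is known about how widely this effect applies, so that test is my check for these lines.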